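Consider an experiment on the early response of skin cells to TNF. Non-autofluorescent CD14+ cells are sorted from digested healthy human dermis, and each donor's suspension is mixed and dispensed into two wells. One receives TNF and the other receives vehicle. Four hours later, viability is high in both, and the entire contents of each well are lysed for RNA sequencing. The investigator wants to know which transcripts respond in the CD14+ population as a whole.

An ordinary paired comparison is appropriate. Normalise the counts, fit a model with terms for donor and treatment, and report the treatment effects with correction for multiple testing.

A broad CD14 gate causes trouble when one sample comes from digestion and the other from cells that have crawled out of tissue. CD1c+ dendritic cells emigrate while CD1c− macrophages remain, so differences between subsets pass for maturation unless CD14+CD1c+ cells are sorted on both sides. Reports of this behaviour vary between laboratories, and anyone collecting emigrants should check it by staining both them and a digest of the leftover dermis.

Here, both wells were filled from one suspension, and everything in them was lysed. No cell had to migrate to be measured, and the short incubation with good survival gives no reason to expect different mixtures. Macrophages and dendritic cells are represented alike in the two conditions.

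Keep the existing sort and proceed with the analysis. The fold changes describe the pooled CD14+ response to TNF, which is what the investigator asked for.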